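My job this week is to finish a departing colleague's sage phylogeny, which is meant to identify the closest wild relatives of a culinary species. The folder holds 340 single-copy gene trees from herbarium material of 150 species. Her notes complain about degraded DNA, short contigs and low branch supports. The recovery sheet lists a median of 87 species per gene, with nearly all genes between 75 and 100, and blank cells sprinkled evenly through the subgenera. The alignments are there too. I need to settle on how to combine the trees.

Degraded material makes me wonder whether these loci are too sparse for hybrid weighted ASTRAL. Its edge over ASTRAL-III can reverse when roughly four species in five are absent at random. That boundary is only approximate, but around it I would want Asteroid and unweighted ASTER running too, especially as ASTRAL-III has troubles of its own past nine in ten.

The sheet answers the question. The median missing fraction is 1 − 87/150, or 42%, and even the poorer genes lack only about half. Weighting remains the better choice up to about 60%. The blanks are also evenly spread, so there is no clade restriction to make me prefer support-weighted ASTRID.

I am going ahead with hybrid weighted ASTRAL as I normally would. I will retain the poorly supported branches, annotate the trees with aBayes values, and rescale them using (3s − 1)/2, where s is the support. After the run and my customary quick comparison with weighted ASTRID, I can read off the culinary sage's nearest relatives.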